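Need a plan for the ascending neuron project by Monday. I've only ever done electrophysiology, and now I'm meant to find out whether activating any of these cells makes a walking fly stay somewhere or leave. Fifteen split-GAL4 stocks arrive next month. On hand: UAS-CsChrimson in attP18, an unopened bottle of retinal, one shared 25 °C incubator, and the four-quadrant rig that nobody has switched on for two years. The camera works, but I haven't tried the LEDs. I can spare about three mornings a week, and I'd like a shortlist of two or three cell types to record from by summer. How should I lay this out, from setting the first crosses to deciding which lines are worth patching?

I'd validate the rig now, screen for about six weeks, then spend a month confirming hits. Check that each quadrant switches correctly, measure floor irradiance, and make sure the camera has infrared illumination and a filter blocking red. Order empty split-GAL4 as your baseline (ordinary empty GAL4 can respond differently to the light) and Gr66a-GAL4 as an avoidance control. Start around 10 to 20 µW/mm² and adjust until Gr66a crosses avoid reliably.

Expand the CsChrimson stock immediately, because virgins will be your bottleneck. For each line and control, cross about eight to four driver males, in that direction because attP18 is on the X. Offspring emerge in ten days at 25 °C. Make 100 mM all-trans-retinal in ethanol, freeze it in dark aliquots, and feed adults 0.4 mM food for three days. Wrap the vials in foil.

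Stagger five lines per fortnight, with one morning for fly work and two for testing. Run groups of 20 flies of one sex, aged four to seven days, lighting one diagonal pair for 30 seconds, resting, then lighting the other. Aim for eight groups per line, with both controls every session.

Score (lit minus dark)/total, treating each group as one replicate, and compare with the empty driver using Dunnett's test. Empty split-GAL4 flies can themselves be attracted to red light, and if yours are, a line scoring zero may be driving avoidance. Repeat the best with fresh crosses and no-retinal siblings. Watch the videos, since flies that simply stop in the light look attracted. Patch lines that replicate and show clean mVenus expression in reachable somata, usually in the nerve cord.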